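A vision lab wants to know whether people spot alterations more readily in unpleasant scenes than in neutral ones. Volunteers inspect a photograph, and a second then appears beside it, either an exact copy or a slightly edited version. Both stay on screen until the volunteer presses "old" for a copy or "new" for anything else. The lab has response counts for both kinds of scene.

Let r be the probability that the original is available for comparison, d the probability of then reporting a change, and g the probability of answering "new" without it. Then:

P(new | edited) = rd + (1 − r)g.

When originals must be remembered, the second term mixes retrieval failure into apparent success, and a separately scored "similar" answer is needed. Here the original stays visible, so r = 1 and that term vanishes. Keep both buttons, correct for bias with P(new | edited) − P(new | copy), and compare scene types within volunteers.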